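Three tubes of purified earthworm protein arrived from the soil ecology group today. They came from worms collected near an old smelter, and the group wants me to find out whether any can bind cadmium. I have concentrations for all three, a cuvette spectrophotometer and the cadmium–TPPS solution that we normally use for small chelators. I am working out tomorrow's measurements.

Ordinarily I would add sample and watch the 432 nm band give way to free dye at 414 nm, but proteins can defeat that readout. Unlike our small chelators, they may grab the departing TPPS and red-shift it until it resembles the starting complex. I could end up telling the ecologists that a good binder does nothing.

SDS counters this, so tomorrow's mixture will contain 0.1%, added last to 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. Evidence for that dose is limited. I will therefore measure how each protein shifts cadmium-free dye, with and without detergent, and make sure SDS restores the 414 nm position.

Then I can test about 0.05 mg/mL of each, looking for 414 nm to climb and 432 nm to drop relative to reagent alone. Lysozyme will be my nonbinder, and adding EDTA to each protein cuvette will show whether release is visible there. Since detergent might damage a binding site, conclusions that matter will need calorimetry in plain buffer.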